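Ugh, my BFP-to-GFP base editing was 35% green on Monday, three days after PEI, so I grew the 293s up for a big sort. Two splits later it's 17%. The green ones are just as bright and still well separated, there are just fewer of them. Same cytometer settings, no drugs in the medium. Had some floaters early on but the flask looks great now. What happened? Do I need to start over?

You don't need to start over. Most likely your edited cells were outgrown. The cells that took up the most PEI and plasmid were the likeliest to edit and probably also to stall or die, which fits the early floaters. Meanwhile, the untransfected ones kept dividing, and a lead of just over one doubling would explain your drop. Green cells that remain bright and well separated are what you'd expect from a permanent edit, and they argue against gradual reporter silencing.

Sort as soon as you can, since 17% is plenty. Ten million cells contain 1.7 million green ones, and you might recover around half. Gate on live singlets, collect into medium with 20% serum, and plate them fairly densely. Freeze a vial of unsorted cells as insurance. If the reporter has multiple copies, take the green cells that have lost blue to favor complete editing.

The decline should level off as the cells recover from transfection. Check the sorted cells after a week, and if they stay green, you're done. If the fraction keeps falling, leftover negative cells or silencing could be responsible, so sort again or pick clones.

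Next time, sort around day 3 and expand afterward. Changing the medium the morning after transfection and trying half as much DNA and PEI, or a gentler reagent, should also reduce the losses, though you may still see some decline.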